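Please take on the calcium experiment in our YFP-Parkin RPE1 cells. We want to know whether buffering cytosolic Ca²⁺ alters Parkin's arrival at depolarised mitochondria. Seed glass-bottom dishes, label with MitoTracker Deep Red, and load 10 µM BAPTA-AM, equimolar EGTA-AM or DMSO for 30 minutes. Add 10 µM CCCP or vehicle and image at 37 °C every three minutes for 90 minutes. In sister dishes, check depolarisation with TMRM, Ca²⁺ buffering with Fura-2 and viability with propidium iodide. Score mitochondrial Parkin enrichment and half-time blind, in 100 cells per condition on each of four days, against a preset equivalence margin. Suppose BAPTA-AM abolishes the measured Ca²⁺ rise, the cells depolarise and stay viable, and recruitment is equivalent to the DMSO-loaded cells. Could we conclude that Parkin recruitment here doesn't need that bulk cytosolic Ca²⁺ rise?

Because this conclusion rests on seeing no difference, we need to ask how recruitment could look normal even if it really depended on the calcium rise.

The obvious route is failed buffering, since BAPTA-AM must enter cells, be cleaved and stay there. But we are supposing that the measured rise disappears, with DMSO-loaded cells showing that there was one to remove. Could Fura-2 be falsely flat? BAPTA competes for calcium rather than simply switching the dye off, and the ratio largely corrects for loading. Fura-2 adds some buffering of its own, but does so in the controls too. Sister dishes are a reasonable match, although brief signals beside channels could escape both chelator and detection. A claim about the bulk rise leaves those open.

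Next, could we see apparent recruitment without Parkin moving? CCCP can acidify the cytosol and dim YFP, but general dimming should not build progressive enrichment on mitochondria. MitoTracker Deep Red is spectrally well separated from YFP and is reasonably retained after depolarisation, while vehicle dishes reveal any effect of labelling or illumination. TMRM confirms that the trigger still works with the chelator present.

A strong stimulus and tagged Parkin could also bring every group to the same plateau, hiding a delay. However, we measure half-time as well as enrichment, and three-minute frames should resolve a process taking roughly tens of minutes. The preset margin makes equivalence a positive finding. BAPTA does have effects unrelated to calcium, which would matter greatly if recruitment changed. Here they would have to cancel a real requirement in both timing and extent, which seems unlikely in viable, depolarised cells.

I would go ahead as planned. Given those results, we can be fairly confident that YFP-Parkin recruitment in these RPE1 cells under 10 µM CCCP does not need the measured bulk cytosolic calcium rise, within the chosen margin. The risk of misreading is low, because that wording makes no claim about local calcium, milder damage or later mitophagy.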